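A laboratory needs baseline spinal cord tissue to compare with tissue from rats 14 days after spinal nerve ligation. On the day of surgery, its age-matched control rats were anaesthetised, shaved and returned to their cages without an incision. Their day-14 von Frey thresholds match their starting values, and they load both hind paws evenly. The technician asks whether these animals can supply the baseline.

**1. Check what the controls underwent first. What matters here?**

They had no incision, so there is no surgical injury to recover from.

**2. When would normal readings be insufficient?**

Two weeks after nerve exposure with transverse process removal, rats can remain hyperalgesic despite normal thresholds and weight bearing. Findings vary between labs, so check such shams by grading responses well above threshold and comparing the change in curve area with that of naive rats.

**3. How should the technician proceed?**

She should report the usual measurements and use these controls as the unoperated baseline.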